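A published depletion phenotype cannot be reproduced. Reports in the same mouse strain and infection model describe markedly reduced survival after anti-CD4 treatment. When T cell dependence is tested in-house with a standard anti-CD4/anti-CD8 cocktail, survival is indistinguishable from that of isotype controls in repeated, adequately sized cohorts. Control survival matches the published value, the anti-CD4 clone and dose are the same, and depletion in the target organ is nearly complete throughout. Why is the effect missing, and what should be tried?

The likeliest explanation is that the anti-CD8 removes the cells that cause the deaths. The published treatment leaves CD8 T cells intact, and without CD4 cells, including Tregs, they can drive lethal immunopathology. Depleting both would mask that phenotype. This reversal occurs in some infection models but not others, so test it in yours.

Run isotype, anti-CD4 alone, anti-CD8 alone and the cocktail side by side, using the published schedule and matching total antibody. Worse survival with anti-CD4 alone than with either isotype or the cocktail would reproduce the finding and show that it requires CD8 cells. Collect pathogen burden and histology from satellite mice just before deaths are expected, since worse damage at similar burdens supports immunopathology. Follow weight recovery and late burden too, since doubly depleted mice may survive yet clear the infection poorly.

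If anti-CD4 alone also does nothing, compare depletion timing, pathogen stock and mouse vendor with the authors, as microbiota differences can alter the phenotype.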